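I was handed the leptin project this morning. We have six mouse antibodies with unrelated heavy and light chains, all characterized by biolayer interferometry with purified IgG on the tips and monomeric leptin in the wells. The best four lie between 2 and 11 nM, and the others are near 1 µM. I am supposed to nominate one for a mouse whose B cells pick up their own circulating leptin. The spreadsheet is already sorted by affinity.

I could just send back the top row, but what did the instrument see? It saw secreted IgG on a sensor, just as surface plasmon resonance would. I need to know about membrane immunoglobulin on a B cell. Close rankings can change between those forms, and neither a monomeric antigen nor equal expression rules that out. I will regard the best four as tied.

The main job, then, is to express the candidates as surface IgM. Since they share no chain, I will introduce both chains into B cells lacking their own receptor, and make a nonbinding control too. A Fab stain will let me gate on one tight window of surface immunoglobulin without crosslinking it.

I need mouse leptin with a single biotin, titrated from blood levels up to a plateau. In case the tag matters, I will run the series again with plain leptin and a noncompeting detection antibody, keeping washes fast and on a timer. Each background-corrected signal gets divided by its plateau value, giving a measure of capture and retention together.

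For retention alone, I will load labeled leptin, flood with unlabeled leptin, and sample over time. Fitting signal = background + amplitude × exp(−koff × t) gives me a half-life of 0.693/koff.

My nomination goes to the clone with the greatest occupancy at blood concentrations, supported by its half-life, wherever it sits in the spreadsheet.

I want two checks before we commit. First, I will record calcium after low-nanomolar biotin-leptin followed by avidin, using anti-IgM to show that the cells can respond. Massive doses of free leptin would be an unreliable ranking test. Second, I will transfer primary cells bearing the receptor into our intended strain, wait about a week, and stain spleen and draining nodes for bound host leptin.

The precedent for a reversal is slim and unexplained, and biosensor error may be part of it. The top row could still win, but it has to win on cells.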